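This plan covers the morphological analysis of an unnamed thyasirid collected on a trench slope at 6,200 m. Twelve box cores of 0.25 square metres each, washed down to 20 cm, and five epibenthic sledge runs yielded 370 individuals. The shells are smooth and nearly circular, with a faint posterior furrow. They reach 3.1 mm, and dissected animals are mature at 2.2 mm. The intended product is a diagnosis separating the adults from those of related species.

The diagnosis will wait for a search for larger individuals. Maturity need not end growth, and agreement among stations says little when all share the same gear limits.

1. We will tabulate lengths by gear, penetration, sieved depth and area. Finding no large animals in area A puts their 95% upper density limit near 3/A. Our 3 square metres thus allow one per square metre, or more if they are patchy, and reveal nothing below 20 cm.
2. Most effort will go into borrowing catches from deep-digging, sediment-filled trawls in the region and examining every large thyasirid, whatever its label.
3. Candidates will be linked to our specimens through prodissoconch (larval shell) characters or DNA.
4. We will plot proportions against length and follow angularity and furrow strength. Shape that is still changing in the biggest shells will not be called final.

A matching ceiling in such trawls would support small size. Without them, we will list 3.1 mm as the observed maximum and 2.2 mm as the mature length, leaving full-grown size and form open. The evidence for overlooked adults is limited and justifies no numerical correction.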